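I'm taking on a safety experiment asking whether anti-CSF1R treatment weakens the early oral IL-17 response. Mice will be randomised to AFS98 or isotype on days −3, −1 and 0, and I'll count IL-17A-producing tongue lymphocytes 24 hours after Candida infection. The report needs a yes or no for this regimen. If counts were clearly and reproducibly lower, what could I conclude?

This uses a supposedly cell-selective reagent away from the organs that made its name. Other populations may respond, and their contribution gets booked to the familiar target. I'm reminded of QUMA-1, an RNA-selective dye in human cells that also lights up DNA in malaria parasites.

Indeed, in infected tongue this schedule largely removes Langerin⁺ dendritic cells and leaves macrophage-like numbers about normal. CD64 wouldn't distinguish them, since those dendritic cells carry plenty.

To mislead me, though, that would have to feed into a claim about which cell is responsible. My question concerns the treatment itself, and the randomised isotype comparison answers it whichever cells are affected. I'll run it unchanged and, if counts fall, report that this regimen reduces IL-17A-producing lymphocytes in the tongue at 24 hours.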